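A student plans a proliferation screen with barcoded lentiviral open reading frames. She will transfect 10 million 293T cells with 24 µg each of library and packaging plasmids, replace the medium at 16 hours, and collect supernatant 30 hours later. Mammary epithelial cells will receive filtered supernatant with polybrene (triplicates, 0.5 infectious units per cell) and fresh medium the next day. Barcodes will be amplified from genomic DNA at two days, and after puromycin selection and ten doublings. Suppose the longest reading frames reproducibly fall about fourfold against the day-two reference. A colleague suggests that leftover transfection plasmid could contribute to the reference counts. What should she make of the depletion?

The depletion suggests that long reading frames slow growth, but the colleague's concern is serious. The transfection contains roughly a trillion library plasmids, against perhaps tens of millions of infectious particles. Plasmid passes the filter, and medium changes leave enough to rival integrated barcodes at day two. Long inserts package poorly, so they are better represented in plasmid than in provirus. As plasmid disappears over ten doublings, they will appear depleted in every replicate, even if harmless. She should treat the virus with nuclease, take the reference after selection and passaging, and check for plasmid by backbone qPCR. The fourfold drop is probably largely an artifact of the reference.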